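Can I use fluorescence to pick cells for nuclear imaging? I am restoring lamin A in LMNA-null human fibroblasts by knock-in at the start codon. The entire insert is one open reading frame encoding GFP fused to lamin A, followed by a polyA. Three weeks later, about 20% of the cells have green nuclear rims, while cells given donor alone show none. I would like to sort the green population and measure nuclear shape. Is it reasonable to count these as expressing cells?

**Best answer:** A fluorescent reporter tells you about another protein only as far as their production is linked. That becomes a problem when a promoterless cDNA is followed by a reporter with a separate promoter. The reporter can shine while the cDNA yields essentially nothing, perhaps because the added promoter interferes with the native one even across a polyA. Those donors need a protein stain before anyone equates colour with correction, and may need rebuilding as a single reading frame.

Your insert already is a single reading frame and carries no promoter. GFP and lamin A are parts of the same molecule, so the fluorescence directly shows the protein you inserted. Its position at the nuclear rim fits that reading, and your donor-only cells rule out appreciable signal from unintegrated DNA.

So yes, count about 20% as expressing and go ahead with the sort. Gate on live single cells, set the GFP threshold with unedited cells, and let the sorted population recover. Then compare nuclear shape with null and healthy fibroblasts as you planned.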